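A genome analyst who finds no short reads supporting a duplication naturally assumes that its junction looks just like ordinary sequence. Usually the junction is distinctive, but few clean reads cross it, probably because the region sequences badly.

Someone counting gene copies by PCR can be equally misled. A variant beneath a primer stops one copy amplifying, and the assay returns a tidy integer that is one too low, run after run. Both users are seeing sequence-dependent recovery, which also bears on requests like this one to our facility.

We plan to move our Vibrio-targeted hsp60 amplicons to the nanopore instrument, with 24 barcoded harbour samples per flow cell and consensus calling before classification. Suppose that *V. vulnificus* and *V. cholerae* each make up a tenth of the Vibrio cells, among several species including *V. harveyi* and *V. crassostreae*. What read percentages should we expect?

Any instrument sees only what the PCR hands it. Each species' gene, like each junction or gene copy above, has its own chance of getting through, and further reads just describe the altered pool more precisely.

Our provisional forecast is 20–25% each for *V. vulnificus* and *V. cholerae*, which would make a fifth of the community look like nearly half. That direction is a particular finding for this marker, resting on one primer pair. Both species carry hsp60 on their two chromosomes, which may contribute, as may primer binding. Your primers, strains and platform could shift or even reverse the effect.

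Please reserve barcodes for one even and two uneven mixtures of counted cells, extracted alongside your samples. We will calculate each species' read share over cell share in the first, divide by those factors, and rescale. We will apply that correction to your harbour data if it reproduces the other two mixtures.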